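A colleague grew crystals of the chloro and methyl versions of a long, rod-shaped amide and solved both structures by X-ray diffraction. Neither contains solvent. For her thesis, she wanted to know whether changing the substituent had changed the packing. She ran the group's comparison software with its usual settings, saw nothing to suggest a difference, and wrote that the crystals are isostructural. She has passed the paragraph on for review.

A packing match describes only the molecules included in it. XPac can find a 3-D construct using just alternate molecules, and with rods like these, Mercury's default 15-molecule cluster can sit inside one double layer and miss different stacking. Her claim is therefore premature. She should inspect the XPac construct to confirm that it skips no molecules, then overlay 20 to 30 in Mercury, allowing molecular differences and checking that the cluster reaches past a double layer. The word "isostructural" can stay only if both the construct and the overlay are complete.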